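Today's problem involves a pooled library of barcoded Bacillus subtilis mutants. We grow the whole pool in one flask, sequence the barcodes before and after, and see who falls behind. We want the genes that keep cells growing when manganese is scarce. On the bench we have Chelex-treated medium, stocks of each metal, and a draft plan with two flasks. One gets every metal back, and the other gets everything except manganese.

Look at what remains in that second flask. It contains iron, and just 1 µM iron can rescue a mutant that copes poorly with manganese scarcity. A rescued mutant keeps pace with the pool, so no amount of sequencing will reveal it.

Instead, restore 1 mM magnesium chloride and 100 µM calcium chloride, and leave out manganese, iron and zinc. Preculture the pool in that base, sampling beforehand to catch early losses. Dilute 1:100 into five flasks: base alone, 1 µM manganese, 1 µM iron, 1 µM zinc, and all three. Pilot this first, ideally with a known sensitive mutant, and supplement minimally if wild type barely grows.

Harvest before the plateau. Divide each barcode's fold change by that of neutral barcodes. You want ratios below one in the base that approach one with manganese, even if iron also rescues.

Because three metals are missing, confirm specificity independently. Ask whether the defect worsens without manganese importers, relative to the importer-deficient parent.

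The evidence for iron masking is narrow, so let your iron flask tell you whether it happens here.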